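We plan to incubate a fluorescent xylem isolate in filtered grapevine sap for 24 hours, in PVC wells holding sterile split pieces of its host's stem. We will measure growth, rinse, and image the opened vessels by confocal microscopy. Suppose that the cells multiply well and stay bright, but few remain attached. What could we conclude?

Most readers would suspect that sap is too poor a food, which healthy growth would rule out. A negative attachment result also invites the question of whether the cells were offered their natural foothold, since a foreign material can conceal the ability to settle. In sap, bare PVC or glass can make a xylem bacterium look incapable, probably because the cellulose-rich wall is absent. But you will be scoring the vessel wall itself, and the PVC merely holds the liquid.

You could therefore conclude that this isolate forms little biofilm on host vessel walls in static sap within a day. A coating that imitates the wall would supply nothing that you lack. Run the experiment as planned, and report the result with those conditions.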